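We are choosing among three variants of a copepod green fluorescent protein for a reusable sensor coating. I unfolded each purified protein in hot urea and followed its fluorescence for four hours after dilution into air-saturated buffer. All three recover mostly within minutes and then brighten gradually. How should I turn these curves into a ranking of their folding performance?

Test whether the gradual brightening is chromophore maturation before ranking anything, or you could penalize a good folder for containing immature protein. In GFP, maturation typically contributes 10–20% of recovery near 0.02 min⁻¹, but your proteins may differ. Fit three exponentials with free rates. Separately, unfold each variant with 5 mM dithionite, dilute into dithionite-free aerated buffer, and fit its reoxidation to one exponential. Wherever that rate agrees with the slowest recovery rate, report that phase as maturation. Then rank on the two faster rates and the fast fraction, A1/(A1 + A2).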